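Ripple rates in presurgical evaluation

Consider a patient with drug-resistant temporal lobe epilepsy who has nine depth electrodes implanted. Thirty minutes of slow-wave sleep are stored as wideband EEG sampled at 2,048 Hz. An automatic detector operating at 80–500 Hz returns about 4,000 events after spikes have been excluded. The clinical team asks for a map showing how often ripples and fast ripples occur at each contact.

The detection band does not establish an event's frequency. Short gamma bursts have broad spectra that reach through even steep filters, and, being true oscillations, they pass spike rejection. Roughly a fifth of detections may peak below 80 Hz, although this varies by patient and detector. Therefore, read each spectrum from the unfiltered EEG at the moment the detection envelope is greatest. After addressing line noise, seek the peak from 60 to 500 Hz. Map events below 80 Hz separately as gamma, which may still indicate epileptic tissue.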